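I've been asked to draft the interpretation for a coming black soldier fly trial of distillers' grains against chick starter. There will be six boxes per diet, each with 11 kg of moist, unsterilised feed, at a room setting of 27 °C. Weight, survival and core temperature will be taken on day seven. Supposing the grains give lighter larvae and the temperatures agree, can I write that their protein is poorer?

I'd be using the last day to vouch for the six before it. That's unsafe whenever two processes rise and fall at different times, because the earlier one may be largely over when I arrive. I remember this from interferon staining in monkey cells. One species shuts its response down sooner, so trapping the cytokine late makes it seem hardly to have responded.

My early responder could be the grains, heating in the first days and cooling just as growing larvae warm the starter. The curves would meet near harvest, and I'd blame protein for what might be heat stress. I don't know how much weight such heat costs, and fibre could be responsible too.

So I can't write that sentence. Equal final readings are compatible with a gap of more than 20 °C a few days earlier. I'll ask for core readings from all twelve boxes, at least daily from setup, with daily larval weights to show when growth falters. If I get only day seven, I'll say that earlier temperatures are unknown and that both heat and nutrition remain possible explanations.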